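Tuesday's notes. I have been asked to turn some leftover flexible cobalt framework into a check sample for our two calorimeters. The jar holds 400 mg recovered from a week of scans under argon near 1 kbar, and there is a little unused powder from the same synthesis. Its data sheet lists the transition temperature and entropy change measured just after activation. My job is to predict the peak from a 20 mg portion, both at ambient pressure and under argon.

I could scale the data sheet to 20 mg, but that assumes the jar still holds the same material. Argon can probably enter these pores. A penetrating gas can shift a transition lastingly by tens of kelvin within hours, far below quoted collapse limits, and deactivate much of the powder. Some may become a dense polymorph that pumping is unlikely to restore. I only know of this for nitrogen in ZIF-4, so I need to test it here.

I will start with the unused powder, recording calorimetry, diffraction across the transition, and particle size. Large crystals may never switch, and I need that starting inactive fraction.

Then I must settle the medium. A non-penetrating oil would suit a check based on the empty framework, but this request specifies argon. I will therefore expose fresh portions for lengthening periods and rescan them at ambient pressure until the results plateau.

The jar itself matters most. It gets a wide ambient scan, so that I catch even a weak, relocated peak, followed by quantitative diffraction above and below that peak. With each w taken relative to total mass, f = 1 − w(dense) − w(untransformed). I will record ΔS(total) and ΔS(active) = ΔS(total)/f, marking the second as a lower bound if I cannot count everything inactive.

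My predicted heat is Q = mTΔS(total), using the newly measured values, because the balance weighs inactive powder too.

The old pressure runs belong with this new ambient scan. For peak positions under argon, though, I will fit only pressurized points, since gas probably leaves during decompression.

Finally, I will compare the slope with Δv/ΔS(active), where Δv is the specific volume change, and compare isobaric heats with isothermal sweeps. If the heat dwindles while the slope holds, I am probably losing active mass. The jar needs rechecking before each use, and continued drift would rule it out as a check sample.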